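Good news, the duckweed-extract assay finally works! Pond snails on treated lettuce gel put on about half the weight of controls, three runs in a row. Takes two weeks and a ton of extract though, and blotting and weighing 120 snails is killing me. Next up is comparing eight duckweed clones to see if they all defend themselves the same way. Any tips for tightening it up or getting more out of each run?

The biggest saving is to photograph the snails instead of weighing them. Put them aperture down beside a scale, under a fixed camera, and measure shell length or area in ImageJ. Shell size usually tracks mass well and avoids the noise from trapped water. Do both for one run on 30 to 40 snails from treated and control groups, since the extract could affect flesh more than shell.

Photograph on days 0, 4, 7 and 14 in that run. If the gap is clear by day 7, you can halve both time and extract. Small juveniles within a narrow size range help too, because they eat less and grow proportionally faster. Cast the gel as a thin sheet and punch discs only slightly larger than they eat between changes, adding the extract once the gel has cooled to just above setting.

Before comparing clones, try your current extract at full, half and quarter strength. Choose a dose giving a clear but partial effect, so that stronger and weaker clones can both show up. Grow all eight under the same conditions, and dose by equivalent dry weight of duckweed. Start bulking them up now and freeze each harvest, as biomass will probably be your bottleneck.

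I'd put all eight clones, a solvent control and your current extract as a reference in every run. Twelve individually housed snails per group keeps you at 120. Do three or four runs with independently grown and extracted cultures, since those are your real replicates for clone differences. Randomise cup positions, and analyse final size with starting size and run in the model. That should reveal large differences, and you can follow up the extremes with a dose series.

Finally, photograph the leftover discs at each change, alongside a few from snail-free cups. Comparing growth with the amount eaten helps separate clones that put snails off their food from those that harm them after eating, which gets at whether they defend themselves the same way.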